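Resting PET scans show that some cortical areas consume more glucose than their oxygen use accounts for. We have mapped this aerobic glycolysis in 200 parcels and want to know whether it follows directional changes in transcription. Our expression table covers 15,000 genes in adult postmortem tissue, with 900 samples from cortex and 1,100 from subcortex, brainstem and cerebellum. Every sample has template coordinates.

The 1,100 noncortical samples have coordinates too, so they carry information about how expression changes with position.

Suppose centered expression arises as X = SAᵀ + E, where S holds positions along brain-wide biological axes, A holds gene loadings, and E is noise unrelated to location. With Y as standardized (|x|, y, z), it follows that Cov(X, Y) = A Cov(S, Y).

Cortex covers only part of each axis. Keeping it alone therefore weakens the signal while measurement noise remains. Partial least squares chooses gene weights from this very covariance, so large differences between structures can help it recover the axes.

Accordingly, correct donor effects across structures together and fit all 2,000 samples, choosing the component count by cross-validation. Compute T = XR with the fitted rotation R. Then take the cortical rows, interpolate and parcel them, and regress glycolysis on the scores jointly.

Shared axes are an assumption, and support for the gain is narrow. Check it by bootstrapping the R² difference from a cortex-only fit.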